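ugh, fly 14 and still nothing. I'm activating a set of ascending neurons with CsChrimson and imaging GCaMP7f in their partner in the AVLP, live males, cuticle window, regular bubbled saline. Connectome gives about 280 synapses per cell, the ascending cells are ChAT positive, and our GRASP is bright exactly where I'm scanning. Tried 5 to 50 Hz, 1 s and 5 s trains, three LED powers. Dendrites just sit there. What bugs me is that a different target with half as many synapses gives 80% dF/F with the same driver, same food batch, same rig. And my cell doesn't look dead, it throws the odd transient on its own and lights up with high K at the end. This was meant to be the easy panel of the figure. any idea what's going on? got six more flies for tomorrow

My best bet is that the connection is real but masked by inhibition, which can hide the whole calcium response in a live fly. Your other target clears the driver, retinal and light, and 280 synapses with GRASP make missing contact unlikely. The ascending cells may also recruit feedforward inhibition onto your cell, which stronger stimulation would only increase, or the pathway may be gated by behavioral state.

Next likeliest is a depolarization that produces little dendritic calcium. High K and spontaneous transients show that the cell can report big events, but it could still miss this one. Third, your driver may label the ascending cells that feed the good target while missing those that feed this one. Check that tonight against the connectome, since GRASP can report mere contact, and look for GABAergic or glutamatergic cells linking your pair.

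Tomorrow, I'd stop sweeping parameters and use four 5 s trains of 10 ms pulses at 40 Hz, 20 s apart. In all six flies, record before and 15 minutes after adding 150 µM picrotoxin, for GABA-A and GluCl, plus 50 µM CGP54626, for GABA-B. These doses are a starting point, so try 300 µM picrotoxin in the same mix if the response is weak or absent, and lower it if bursting swamps the recording. Stay on the dendrites at the contact site, where an unmasked response may be clearest, and image the axon terminals separately. Finish with a local puff of acetylcholine or nicotine on the dendrites.

The blockers release spontaneous activity, so interleave blank trials and accept only stimulus-locked responses. As soon as you can, run flies lacking retinal or the driver under the same drugs. Save 1 µM TTX for testing directness once you have a response, and include the good target then, because a negative means little unless release survives TTX.

A response that appears only with blockers, and not in controls, supports a pathway masked by inhibition, though it doesn't show a direct connection or state gating. An axon-only response means you were watching the wrong compartment. If only the puff works, suspect weak input or driver coverage. If everything stays flat, that's still inconclusive, so move to patching or voltage imaging, which can reveal small or hyperpolarizing responses. Keep the fourteen flies, and report them beside your positive control and the drug results.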